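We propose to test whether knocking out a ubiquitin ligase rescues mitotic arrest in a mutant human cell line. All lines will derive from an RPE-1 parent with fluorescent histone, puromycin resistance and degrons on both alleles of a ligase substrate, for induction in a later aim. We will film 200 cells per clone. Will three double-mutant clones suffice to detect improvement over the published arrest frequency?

Review: This comparison spans two differences, the knockout and a modified protein in its pathway. Modifications can lower abundance unprompted, with consequences that emerge only in a compromised cell, so a common parent offers no protection.

Should the tagged substrate be scarce enough to ease arrest, extra clones would only make a false attribution to the knockout more precise. That is conjecture for RPE-1. Still, yeast Ndt80 can fall about tenfold from an uninduced degron, without the receptor TIR1, which suppresses a meiotic mutant yet barely affects wild type.

Budget for genotypes before replicates. Blot tagged and untagged cells at matched cycle stages with an antibody to the substrate itself. Score parent, singles and double in both backgrounds, beginning with the tagged arrest mutant and untagged double. Then choose the clone number from the double-minus-single difference within each background and its variation between independent clones.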